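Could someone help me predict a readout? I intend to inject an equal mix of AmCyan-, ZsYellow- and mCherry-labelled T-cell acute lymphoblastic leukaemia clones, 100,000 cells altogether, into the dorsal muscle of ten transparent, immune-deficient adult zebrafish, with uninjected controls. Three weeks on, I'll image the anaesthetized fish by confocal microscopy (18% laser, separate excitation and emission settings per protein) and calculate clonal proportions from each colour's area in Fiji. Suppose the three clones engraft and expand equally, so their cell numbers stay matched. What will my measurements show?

I start from the fact that Fiji will count pixels above a threshold, so equal cell numbers give equal areas only if each clone covers a similar detectable area per cell. Cell size is one possible difference. To double its footprint, though, a cell needs about a 40% greater diameter, which seems unlikely among lymphoblasts of the same leukaemia type.

Brightness gives me more pause. The same 18% laser setting does not excite three proteins equally, and cyan light travels through tissue less well than red. These errors would not cancel in a proportion, and uninjected fish only establish background. However, once a cell is clearly above threshold, extra brightness adds relatively little area. Dense grafts in transparent fish, imaged with settings suited to each protein, should mostly meet that condition, leaving the losses at deep or faint margins. One clone would need twice the detected area of each other clone to read 50:25:25. A more plausible 20–30% advantage, as a rough estimate, would give about 38:31:31.

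I also wonder about overlap, because stacked cells add little area and intermingled clones can occupy the same pixels. With matched numbers and similar distributions, this affects all three much alike. It could conceal real differences by pulling the proportions towards equality, but it is unlikely to create a dominant clone here.

I therefore expect roughly one third of the summed fluorescent area in each colour, with some scatter between fish and perhaps a small, consistent colour bias. I would use the sum of the three areas as the denominator and keep each channel unsaturated, with a fixed threshold. Before interpreting a modest departure from thirds as competition, I would compare the images with flow cytometry counts from a few of the same grafts.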